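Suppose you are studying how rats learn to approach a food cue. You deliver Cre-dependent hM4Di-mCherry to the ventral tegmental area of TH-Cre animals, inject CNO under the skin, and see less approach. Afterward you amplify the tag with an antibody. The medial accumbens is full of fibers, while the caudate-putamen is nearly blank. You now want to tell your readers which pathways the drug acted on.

Ask yourselves what makes an axon visible here. It has to contain enough receptor, because the tag is attached to the receptor. Now ask what it takes to reduce that axon's output. Receptor on the cell body can be sufficient. An axon can therefore be both invisible and inhibited, and amplification does not guarantee that you will find it. Even the phrase "predominantly accumbens-projecting" goes beyond this picture.

To see the projections, use unfused mCherry. Match the serotype, promoter, titer, volume, coordinates and survival time. Verify that similar cell bodies are labeled, including any in the nigra, and give corresponding sections identical staining and imaging. Better still, co-express a cell-filling reporter of another color and compare within each rat. Trafficking is the likely reason such maps differ, but the evidence is limited, so check each construct.

Matching maps support preferential targeting. A wider reporter map tells you that more outputs could have been inhibited. To learn whether they actually were, you must record transmitter release there with and without the drug.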